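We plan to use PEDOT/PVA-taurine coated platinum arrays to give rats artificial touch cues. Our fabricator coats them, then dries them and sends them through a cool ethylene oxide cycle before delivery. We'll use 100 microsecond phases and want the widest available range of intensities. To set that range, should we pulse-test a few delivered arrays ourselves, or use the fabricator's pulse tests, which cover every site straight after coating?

Best answer: People usually ask about heat damage to the hydrogel, but your cycle runs cool. What I'd look at is the order of events, because the fabricator inspects the product before it has finished treating it. Whenever a later step can change a material, even exhaustive testing can give a precise description of something you will never receive.

In your case the later steps are drying and ethylene oxide, and the property at stake is the charge injection limit. Expect it to fall. The evidence is thin, and reaction of the gas with amines in the linkers is only a possible explanation. Still, if you adopt the factory figures, your strongest cues may exceed what the sites can safely deliver.

Test the delivered arrays, and make that your pre-implant baseline. Once they are aerated, rehydrate them fully in buffered saline and apply charge-balanced biphasic pulses at your phase width. Subtract the immediate access voltage from the voltage at the end of the cathodic phase, and turn up the current until the remainder is −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by geometric area.

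Don't settle for a quick voltammogram, since charge storage capacity can initially hold steady while the limit drops. Build your provisional intensity range from the sterilised pulse values, and confirm polarisation at its top end after implantation.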